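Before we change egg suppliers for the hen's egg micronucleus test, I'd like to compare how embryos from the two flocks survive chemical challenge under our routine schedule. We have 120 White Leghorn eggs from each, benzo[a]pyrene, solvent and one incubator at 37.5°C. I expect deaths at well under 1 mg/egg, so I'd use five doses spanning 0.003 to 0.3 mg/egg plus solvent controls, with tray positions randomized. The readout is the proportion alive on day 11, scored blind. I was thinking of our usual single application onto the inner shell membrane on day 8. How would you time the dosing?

In an egg of about 60 g, your doses run from roughly 0.05 to 5 mg/kg, in steps of about threefold. The day 8 embryo weighs only a gram or so, and the application lands over the vascular chorioallantoic membrane, so its exposure could be higher than those whole-egg figures suggest. Benzo[a]pyrene is poorly soluble in water, and some will remain at the application site or partition into yolk. Still, you expect deaths well below 1 mg, and a hundredfold range leaves considerable room for uncertainty in uptake.

The timing question is whether 72 hours is long enough for a compound that needs metabolic activation. By day 8 the liver has inducible activating enzymes, and induction takes hours, which is short beside three days. Dosing several days earlier might increase mortality, but it would also add handling losses and early developmental deaths, at a stage you don't routinely challenge. Dosing later would shorten exposure while the embryo roughly triples in mass between days 8 and 11. Repeated applications would add solvent and handling. Deaths after day 11 will be missed, but those would not affect your assay either.

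As for numbers, six groups give you 20 eggs per dose per flock, or somewhat fewer after infertile eggs and early deaths are candled out. Near 50% survival, the difference between flocks at one dose has a standard error of about 16 percentage points, falling to around 10 if two or three doses are informative. You can therefore detect a large difference in susceptibility, although a subtle one could escape. Moving the application would not relieve that limit, whereas on day 8 you can readily tell which embryos are alive before treatment. The solvent controls capture each flock's background losses, and randomized positions in one incubator keep temperature gradients from masquerading as a supplier effect.

I would keep your single application onto the inner shell membrane on day 8 and score blind on day 11. That is the exposure the new supplier's eggs will have to tolerate.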